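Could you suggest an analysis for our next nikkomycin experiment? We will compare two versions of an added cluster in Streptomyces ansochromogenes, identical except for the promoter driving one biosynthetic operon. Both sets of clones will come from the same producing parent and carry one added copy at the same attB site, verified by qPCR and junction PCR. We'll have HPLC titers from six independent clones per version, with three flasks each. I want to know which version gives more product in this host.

Compare the two versions directly.

An added cluster becomes hard to interpret when a gain over the parent is credited to dosage, since integration alters both copy number and chromosomal context. Labs get differing results on whether relocation alone helps, so that claim calls for testing a relocated single copy in the strain concerned. Your two groups, however, share the host, the native cluster, the integration site and the verified copy number. The promoter is what separates them, and your question concerns only that difference.

Start all flasks from comparable seed cultures, use one batch of medium, randomize shaker positions and harvest at the same time. Quantify nikkomycin against one standard curve, with samples from the two groups interleaved.

Average the three flasks for each clone, which gives six independent values per version. Plot them all, and calculate the difference between the group means with a Welch 95% confidence interval.

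If the interval excludes zero, advance the higher-producing version and report that its promoter performs better in this construct and host. Otherwise, report the interval and proceed with whichever version is more convenient.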